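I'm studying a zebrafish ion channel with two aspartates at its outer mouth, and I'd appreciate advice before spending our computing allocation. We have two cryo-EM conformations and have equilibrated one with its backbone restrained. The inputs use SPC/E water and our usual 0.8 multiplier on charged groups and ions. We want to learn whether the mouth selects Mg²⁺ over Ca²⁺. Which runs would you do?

Spend the first part of your allocation on acetate. Your usual multiplier is reasonable for Mg²⁺, but it can weaken Ca²⁺ binding enough to make even an ordinary carboxylate look magnesium-selective by approximately 3 kJ/mol.

1. Compute each ion's standard binding free energy with acetate. Try 0.85 for the calcium system and 0.80 for the magnesium system, applying the multiplier to both partners and maintaining neutrality.
2. Adjust the multipliers independently until each affinity lies within its experimental range. Confirm ion–oxygen distances near 0.23 nm for calcium and 0.21 nm for magnesium.
3. Carry those settings into the channel, biasing water coordination and the distance to each carboxyl carbon.
4. Repeat with your second conformation, since slightly different spacing can shift Mg²⁺ binding by a few kJ/mol.
5. Present channel and acetate selectivities together, and call the mouth selective only if it clearly surpasses acetate.

The calcium value comes from acetate fitting alone, and errors need not add across two aspartates, so a narrow margin will remain inconclusive.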